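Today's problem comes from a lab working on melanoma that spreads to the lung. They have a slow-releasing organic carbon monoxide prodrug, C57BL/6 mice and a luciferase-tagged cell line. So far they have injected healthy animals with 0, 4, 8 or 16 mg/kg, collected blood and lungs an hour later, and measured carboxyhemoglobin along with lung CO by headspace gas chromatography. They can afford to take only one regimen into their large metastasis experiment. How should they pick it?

Many of you will want the lowest dose that raises lung CO. But an untreated lung already holds roughly 8 or 9 pmol/mg, and animals differ by 1 or 2. The instrument reports the total, so a small, brief addition can vanish in that scatter while still slowing the tumor. Demand a rise, and you may discard a working dose or give far more than you need.

So let the tumor's response decide. First, use the healthy mice to check tolerability and carboxyhemoglobin, remembering that the latter predicts efficacy poorly.

Second, run a two- to four-week pilot in the melanoma model, starting with about six mice per group. Pair every dose with its matched CO-depleted product. This comparison matters most, because it separates the effect of CO from that of the leftover molecule.

Third, compare schedules concurrently at equal weekly totals, say 4 mg/kg three times against 12 mg/kg once.

Fourth, image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations clustered by mouse. A negative d means slower growth than in the control.

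Fifth, apply a rule you wrote down beforehand. Advance the lowest tolerated dose whose 95% confidence interval for d is wholly below zero and whose effect is big enough to matter.

Sixth, check with histology and a downstream marker such as nuclear SP1, though that marker is not validated for choosing doses.

What about those lung measurements? Report them as description. Before reading anything into a flat result, calculate the mice needed per group as 16×(SD/difference)². Seeing 1 pmol/mg against an SD of 1.5 takes about 36. The evidence here is thin, and other donors, strains or sampling times may show a rise. Let tissue CO guide dosing only once you have shown that it tracks response in your model.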